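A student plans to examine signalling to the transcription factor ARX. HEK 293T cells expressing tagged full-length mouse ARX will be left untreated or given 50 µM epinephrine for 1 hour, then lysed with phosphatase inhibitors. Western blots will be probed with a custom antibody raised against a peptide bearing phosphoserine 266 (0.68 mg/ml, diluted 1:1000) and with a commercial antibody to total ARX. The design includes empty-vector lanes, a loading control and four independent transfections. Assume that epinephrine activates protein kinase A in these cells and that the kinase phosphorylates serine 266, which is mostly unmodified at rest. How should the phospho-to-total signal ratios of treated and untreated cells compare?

Let's imagine the ratios mislead us although every control looks fine, and work backwards. Empty-vector lanes show that the band depends on ARX, and the total antibody corrects for expression. Neither tells us whether the custom antibody needs phosphate on serine 266.

If it also bound unmodified ARX, we would get a raised baseline and a compressed response. How much would that take? Suppose, roughly, that occupancy rises from 5% to 50%. A perfectly selective antibody gives a tenfold increase, while one binding unmodified protein a tenth as well still gives nearly fourfold. To erase the difference, it would have to be almost indifferent to the phosphate. That is unlikely for a phosphopeptide antibody at an ordinary working concentration of 0.68 µg/ml.

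Could it recognise another phosphorylated site? That site would need similar flanking residues and enough constant signal to swamp serine 266, and nothing here suggests either. An S266A mutant would confirm the site assignment, but we don't need it to predict the direction.

Given that the kinase modifies a mostly empty site and we preserve the phosphate during lysis, we should see a clearly higher phospho-to-total ratio in epinephrine-treated cells, plausibly severalfold, against a weak signal in untreated cells.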